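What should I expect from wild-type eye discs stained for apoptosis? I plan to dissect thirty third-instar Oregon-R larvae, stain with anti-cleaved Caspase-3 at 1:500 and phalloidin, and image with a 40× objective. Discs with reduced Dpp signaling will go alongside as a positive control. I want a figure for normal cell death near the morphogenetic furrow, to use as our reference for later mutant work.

Best answer: Your control and your samples ask different things of the stain. One contains abundant, forced death, and the other only what development supplies. An assay can respond well to the extreme case and overlook the ordinary one, so that a failure to detect passes for a low value.

You will probably get bright Dpp discs and very few labeled cells in Oregon-R. Your reference could then be too low, and would leave no room to recognize a mutant that reduces death. Thirty larvae will all share that bias.

Anti-cleaved Caspase-3 can miss baseline apoptosis in this tissue even when it shows induced death clearly. An antibody to the cleaved fly caspase Dcp-1 can reveal a band of dying progenitors just anterior to the furrow. I can't promise you that band, because other labs find normal discs nearly blank with Dcp-1, and nobody knows why.

Check your own stock with anti-cleaved Dcp-1 (Cell Signaling, Asp216), starting at 1:200. Use separate sibling discs, since both antibodies are rabbit. On maximum projections, outline the eye field ahead of the furrow and divide positive pixels by total pixels, keeping microscope settings and threshold constant. Report the marker, the location and that index. Should both stains be nearly blank, say that little apoptosis was detected with either, without claiming that none occurs.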